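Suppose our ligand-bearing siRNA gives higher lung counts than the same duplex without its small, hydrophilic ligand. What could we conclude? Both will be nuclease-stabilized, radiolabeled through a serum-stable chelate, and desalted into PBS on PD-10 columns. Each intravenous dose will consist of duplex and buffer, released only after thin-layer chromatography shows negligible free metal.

Best answer: Loose radiometal is the obvious objection, but your stable chelate and release test cover it.

The other question is whether purification could change the physical form of what you inject. Complexes of oppositely charged components can gather into clumps during cleanup, probably through surface contact and weakened repulsion. Desalting siRNA/polycation particles this way can make micron-sized material that may be trapped in lung and mimic targeting, which is why their doses are taken from a 0.22 µm filtrate.

That process needs complexes to begin with, and your doses contain no polycation. A duplex alone is a soluble polyanion, with nothing in PBS to bridge it to its neighbours. You can therefore read a reproducible difference in the ordinary way: attaching the ligand increases lung accumulation. Dose from the desalted pools, and compare the percentage of injected activity per gram.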